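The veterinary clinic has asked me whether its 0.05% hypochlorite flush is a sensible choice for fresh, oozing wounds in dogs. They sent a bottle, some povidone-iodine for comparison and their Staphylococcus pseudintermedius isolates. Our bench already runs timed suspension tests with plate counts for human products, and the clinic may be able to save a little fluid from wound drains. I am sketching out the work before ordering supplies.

My answer will depend heavily on what else in the tube reacts with chlorine. Our usual light albumin load would probably make the flush look several logs too good. The heavy albumin and erythrocyte load is tempting because its protein resembles exudate's, but red cells may remove too much chlorine. Exudate contains broken-down protein, which seems to consume chlorine more easily than intact albumin. So I want plenty of peptides and little albumin.

The peptides can come in with the bacteria. I'll replace our normal diluent with sterile broth holding 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride at pH 7.2. Each tube gets 0.5 mL of that suspension and 0.5 mL of 3 g/L bovine serum albumin. After a two-minute hold, I'll add 4 mL of product, bringing peptone to 2 g/L and albumin to 0.3 g/L.

I'll neutralize and plate aliquots at 1, 5 and 15 minutes so that I don't mistake slow killing for none. Parallel clean and dirty tubes will tell me how load-sensitive each product is. I expect little movement from 10% povidone-iodine.

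Can I trust this for dogs? Its backing is narrow even for human acute exudate, so I do want that drain fluid. I'll pool acute samples only, note any dilution, then spin and sterile-filter them. The fluid takes the albumin's place, with the bacteria back in normal diluent. I need a flush strength that gives partial killing, since two sterile plates would reveal nothing about agreement.

Then I'll subtract each exudate log reduction from its peptone partner and plot the differences against the pair averages. A positive average difference means my mixture flatters the flush. I'll give its confidence interval and the mean ± 1.96 standard deviations, without calling a broad interval spanning zero equivalence. The clinic should also hear that undiluted exudate, active bleeding and biofilm remain untested.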